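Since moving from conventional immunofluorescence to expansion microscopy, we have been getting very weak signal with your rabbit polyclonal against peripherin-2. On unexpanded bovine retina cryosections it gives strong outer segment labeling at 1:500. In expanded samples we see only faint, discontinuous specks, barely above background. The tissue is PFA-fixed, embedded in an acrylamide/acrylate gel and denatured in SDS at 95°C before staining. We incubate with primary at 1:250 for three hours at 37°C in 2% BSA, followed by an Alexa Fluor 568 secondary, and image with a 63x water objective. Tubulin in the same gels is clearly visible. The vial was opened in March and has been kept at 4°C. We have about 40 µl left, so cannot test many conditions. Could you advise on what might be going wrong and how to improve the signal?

Most likely, peripherin-2 or its epitopes are not surviving processing. Disc membranes tolerate SDS and heat less well than microtubules, so good tubulin does not rule this out. In order, I would consider:

- Poor disc retention, especially if fixation lasts only minutes. Stain a gel piece for rhodopsin or with a fluorescent NHS ester. If outer segments look swollen or fragmented, stabilize them with 4% PFA for 3 hours, then 2% for 24 hours, keeping denaturation at 95°C for 90 minutes. This is a dog retina schedule and could dim a weak antibody, so run your current fixation alongside. Alternatively, add 0.1% glutaraldehyde to your current fixative. Either way, anchor overnight in acrylamide/formaldehyde.
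- Epitope loss. If they look intact, try denaturing at 70 to 75°C, then recheck the expansion factor.
- Insufficient labeling. Fourfold expansion dilutes the target 64-fold. Try 1:100 overnight at room temperature, with 0.1% Tween 20.
- Antibody deterioration. This is unlikely at 4°C, but repeat a cryosection at 1:500 unless you have done so recently.

Start with the structural stain, the cryosection and the overnight incubation. Shrink the gel in PBS and stain a small piece in 200 µl in a sealed tube, which brings the total to under 3 µl of antibody. Image near the tissue surface, and expect thin lines along disc rims and incisures, rather than filled outer segments.

If signal remains weak, stain before gelation at your proven dilution, anchor with 0.1 mg/ml Acryloyl-X overnight, and reapply secondary after expansion. You lose a little labeling precision, but the antibody binds under conditions you know work.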